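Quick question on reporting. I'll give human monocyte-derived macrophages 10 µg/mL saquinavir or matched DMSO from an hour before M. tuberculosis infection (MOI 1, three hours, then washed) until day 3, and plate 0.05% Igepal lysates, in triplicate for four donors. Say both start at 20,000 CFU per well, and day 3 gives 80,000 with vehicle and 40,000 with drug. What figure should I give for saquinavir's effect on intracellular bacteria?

The counts support two related calculations. At day 3, the drug-to-vehicle ratio is 40,000/80,000, or 0.5. Relative to the starting load, bacteria increased fourfold with vehicle and twofold with saquinavir, which is two net doublings against one. The equal starting counts exclude reduced uptake as the explanation.

One concern is that colony counts per well also depend on how many macrophages remain. If saquinavir killed or detached infected cells, their bacteria could be discarded with the medium and mimic growth restriction. To explain the whole difference, the drug would have to remove cells carrying about half the bacterial load, whereas a 10% excess loss would only move the ratio from 0.50 to about 0.56. The dose is roughly 15 µM, high enough that some toxicity is possible, but saquinavir binds extensively to serum proteins and mature macrophages are fairly robust. Assuming serum-containing medium, losing half the monolayer in three days is unlikely and would be conspicuous. A count of viable adherent cells in parallel infected wells would document this.

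The other concern is describing the difference as killing. The treated population still grew, and colony counts cannot separate slower division from division partly offset by death. Likewise, the 67% reduction obtained by comparing gains of 20,000 and 60,000 is easily misread as a reduction in burden.

The figure to give is 50% fewer intracellular CFU per well than with vehicle at day 3, equivalent to a twofold or 0.30 log10 reduction. It should be accompanied by the statement that bacteria grew twofold with saquinavir versus fourfold with vehicle, so the drug restrained net growth without lowering the load below its starting level. The reported estimate and confidence interval should come from the four paired donor log ratios.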